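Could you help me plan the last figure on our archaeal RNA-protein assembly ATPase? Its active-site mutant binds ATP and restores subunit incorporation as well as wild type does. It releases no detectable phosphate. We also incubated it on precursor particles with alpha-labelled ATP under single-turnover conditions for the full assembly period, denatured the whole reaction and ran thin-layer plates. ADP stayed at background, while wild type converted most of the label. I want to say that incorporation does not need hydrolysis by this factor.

You can say that. I would hesitate if the mutant had been called inactive solely from phosphate release or autophosphorylation, since those readouts can overlook one cleavage whose products remain bound. Your labelled reaction was denatured, so any trapped ADP would have appeared on the plate. It also included the particles, covered the assembly period and had a working positive control. Hidden cleavage does not explain your rescue.

Build the figure as a normal complementation experiment.

1. Show incorporation with no factor, wild type and mutant at matched concentrations and incubation times.

2. Plot assembled/(assembled + precursor) for independent preparations, displaying the individual values.

3. Put the thin-layer plate next to that plot, and give its detection limit in the legend.

4. State that ATP hydrolysis by this factor is dispensable for incorporation under your conditions.

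Keep the claim to that step. Your mutant still binds ATP, so binding may matter, and hydrolysis could serve a later purpose such as recycling. Neither possibility calls for another experiment to support the sentence you propose.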